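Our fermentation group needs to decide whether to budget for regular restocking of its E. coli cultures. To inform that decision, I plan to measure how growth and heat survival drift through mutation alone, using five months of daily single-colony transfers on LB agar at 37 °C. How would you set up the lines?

Transfer from whole colonies, or your budget could rest on a picking habit. In MG1655 under these conditions, repeated large center picks give slower growth and better heat survival than edge picks, despite single-cell bottlenecks. With another strain, control position without presuming that outcome.

Mixing standardizes sampling, although simulations show it still favors beneficial mutations, so drop "mutation alone" from your claim. Every 24 hours, take the colony nearest a mark made before spreading, resuspend it completely in PBS, mix, dilute and replate. Base the restocking estimate on those lines.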